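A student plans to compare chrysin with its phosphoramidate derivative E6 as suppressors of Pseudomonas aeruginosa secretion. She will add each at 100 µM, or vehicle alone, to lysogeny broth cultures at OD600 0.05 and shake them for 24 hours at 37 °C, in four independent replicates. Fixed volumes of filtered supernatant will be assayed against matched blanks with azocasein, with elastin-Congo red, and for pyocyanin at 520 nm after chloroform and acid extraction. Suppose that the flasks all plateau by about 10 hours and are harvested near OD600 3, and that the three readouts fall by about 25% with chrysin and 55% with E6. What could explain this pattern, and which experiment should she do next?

Let's start with what differs between treated and vehicle flasks besides secretion. We might simply have fewer cells, since we assay fixed volumes. But explaining a 55% fall that way would take roughly half the biomass, or a long delay in reaching high density. All our flasks plateau by about 10 hours and finish near OD600 3, so growth inhibition or killing is an unlikely explanation.

We also carry compound into the assays. Matched blanks subtract its colour, but they would not cancel direct protease inhibition, and both protease assays depend heavily on the zinc enzyme LasB. Could a chelating flavone or phosphoramidate inhibit it? Possibly, but that would not lower pyocyanin, which we extract and measure by unrelated chemistry. We would need a second artefact of coincidentally similar size. Adding each compound to vehicle supernatant just before assay would check this cheaply.

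So we most likely have a real fall in production, with E6 more effective at this dose. Because quorum sensing controls all three outputs, dampened Las, Rhl or PQS signalling is the natural explanation. E6's advantage could come from better solubility or uptake as well as tighter target binding.

Next we should test that signalling directly, using lasI, rhlA and pqsA reporters across a dose range of each compound. We would read them through late exponential and early stationary phase, normalised to density and alongside a constitutive reporter. If the quorum reporters fall selectively, more so with E6, and added autoinducer shifts the inhibition to higher doses, we have good evidence for quorum-sensing interference.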